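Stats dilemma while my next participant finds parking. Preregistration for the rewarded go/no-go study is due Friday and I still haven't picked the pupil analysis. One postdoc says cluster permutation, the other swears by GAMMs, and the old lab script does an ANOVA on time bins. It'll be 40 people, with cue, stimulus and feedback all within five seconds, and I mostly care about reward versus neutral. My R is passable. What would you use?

I'd use cluster permutation on each person's reward minus neutral trace, since it's easy to specify by Friday. Preregister a 200 ms pre-cue baseline, 50 Hz data, blink and exclusion rules, paired t-tests thresholded at two-sided p < .05, cluster mass and 5,000 permutations. The R package permuco handles this.

Assuming the cue signals reward, test from cue to feedback onset, weighting go and no-go trials equally because pressing dilates the pupil. Keep the pre-cue baseline throughout, and don't interpret cluster edges as onset times.

If stimulus timing is predictable, also preregister a paired test of pupil slope from 700 ms before onset to 300 ms after (200 ms if brightness changes), since size may miss last-moment preparation.

GAMMs are better for curve shape or trial-level covariates, but need care with autocorrelation. Skip the binned ANOVA. If you need feedback effects separately, add deconvolution as a secondary analysis, which works best with jittered timing.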